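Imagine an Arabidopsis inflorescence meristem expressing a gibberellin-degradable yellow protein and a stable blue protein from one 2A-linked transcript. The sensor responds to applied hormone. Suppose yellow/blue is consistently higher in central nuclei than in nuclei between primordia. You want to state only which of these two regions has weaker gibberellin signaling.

The usual approach reads a higher ratio as weaker signaling, and its flaw is that the baseline can vary. One degron-free reporter dips at this meristem's center, which matters when a low central ratio is called high signaling.

The measured ratio equals the baseline multiplied by the fraction of yellow surviving. A reduced central baseline can therefore only pull the central ratio down. Here that ratio is nevertheless the higher one, so such a bias could only have narrowed the gap. Read the sensor as usual, and report weaker signaling at the center.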